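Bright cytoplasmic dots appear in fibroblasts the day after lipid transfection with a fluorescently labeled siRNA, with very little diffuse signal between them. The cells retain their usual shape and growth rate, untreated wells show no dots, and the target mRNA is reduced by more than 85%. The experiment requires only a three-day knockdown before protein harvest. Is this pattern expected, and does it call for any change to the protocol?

Yes, this is the expected pattern, and the protocol needs no change. More than 85% knockdown with normal morphology and growth is a successful transfection.

Lipid complexes enter by endocytosis, and most of the siRNA stays in endosomes and lysosomes, where it is concentrated enough to appear as bright dots. Only a small fraction, typically a few percent or less, escapes into the cytosol. That pool is usually too dilute to see by routine microscopy, but it is ample for silencing because each loaded RISC can cleave many transcripts. The mRNA measurement is therefore your best guide to delivery, and adding more lipid or siRNA to get a diffuse signal would mainly increase toxicity and off-target effects.

Keep the same amounts and harvest at 72 hours. A single transfection normally lasts that long in fibroblasts, so a second dose should be unnecessary. Seed the cells so that they are not overgrown by harvest, and include a non-targeting siRNA at the same concentration as your comparison. The dots may fade or gather near the nucleus over those days, which reflects normal trafficking and dilution.

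Protein loss can lag behind mRNA loss, depending on the protein's half-life. If this is your first blot for the target, load 100%, 50% and 25% amounts of the control lysate so that you can estimate the depletion. Should much of the protein remain while the mRNA is still low, extending to 96 hours is more likely to help than raising the dose.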